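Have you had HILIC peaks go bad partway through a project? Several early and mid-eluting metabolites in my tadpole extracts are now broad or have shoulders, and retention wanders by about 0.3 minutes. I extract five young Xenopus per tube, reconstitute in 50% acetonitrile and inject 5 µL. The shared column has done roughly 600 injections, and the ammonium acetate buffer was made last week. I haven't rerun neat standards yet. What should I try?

The likeliest cause of those shapes is your injection solvent, since 5 µL of 50% acetonitrile is strong for HILIC. If that worked earlier, suspect a fouled column, which also explains the drift.

Inject neat standards in 50% and 80% acetonitrile, then extract at 1 and 5 µL. If less water or volume sharpens peaks, use 2 µL in 75 to 80% acetonitrile. If only extracts look bad, dilute them to reduce salt and yolk lipid loading.

If everything looks bad, replace any guard, remake the fittings, and wash with 50% acetonitrile, then a more aqueous mix as the manufacturer allows. Ask what others have run, and replace the column if shoulders persist.

For the drift, make fresh buffer, allow at least 10 to 15 column volumes between runs, and condition with five pooled extract injections.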